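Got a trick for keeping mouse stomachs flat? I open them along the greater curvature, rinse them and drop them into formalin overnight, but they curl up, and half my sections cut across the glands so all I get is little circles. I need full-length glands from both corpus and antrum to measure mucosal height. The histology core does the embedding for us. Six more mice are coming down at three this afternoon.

Pin them flat before they meet the formalin. Open and rinse as usual, lay each stomach mucosa up on cork, dental wax or a piece of polystyrene box lid, and put six to eight fine pins or needles around the edge. Use just enough tension to remove the folds, since stretching thins the mucosa you want to measure. Float the board tissue side down in at least 20 volumes of 10% neutral buffered formalin overnight, with no air trapped underneath.

If you can't find pins by three, spread each stomach serosa down on filter paper, let it grip for about 30 seconds, and close it in a cassette between formalin-soaked biopsy sponges without squashing it. Either way, label everything in pencil beforehand and finish each stomach before starting the next mouse, because the mucosa deteriorates quickly.

Tomorrow's trimming matters just as much, since a flat stomach embedded face down will still give you circles.

- With a fresh razor blade, cut straight down to make two or three strips, 2 to 3 mm wide, running from the forestomach edge through corpus and antrum to a stub of duodenum. Take the same positions in every mouse, as height varies by region.
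- Put the strips between sponges in cassettes and transfer them to 70% ethanol, or whatever your core prefers.
- Write "embed on edge, long cut face down, to show full wall thickness" on the request, and add a sketch.
- Ask for one H&E at 4 to 5 µm before they embed the rest.

Measure only where you can follow glands from the surface to the muscularis mucosae, aiming for about ten per region per mouse. Your earlier blocks may be salvageable too: ask the core to melt them down, cut out the straightest pieces and re-embed those on edge.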